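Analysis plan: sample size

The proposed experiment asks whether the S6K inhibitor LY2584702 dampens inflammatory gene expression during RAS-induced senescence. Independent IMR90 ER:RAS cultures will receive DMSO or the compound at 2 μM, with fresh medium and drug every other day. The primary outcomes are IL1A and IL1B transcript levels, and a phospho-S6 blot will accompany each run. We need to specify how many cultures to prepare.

The customary calculation borrows an effect size from S6K knockdown and assumes that a drug which clears phospho-S6 will match it. That would underpower this experiment, because LY2584702 suppresses phospho-S6 here while reducing both transcripts only a little, and by less than knockdown.

We will instead obtain the effect size from a preliminary run of DMSO, drug, scrambled siRNA and combined S6K1/2 siRNA, all timed alike. The mTOR inhibitor Torin1, at 25 nM, will join the knockdown as a positive control. Phospho-S6 and both transcripts will come from one harvest day. Remaining phospho-S6 under the drug will prompt a dosing correction, and failed positive controls will be repaired before we proceed.

For 80% power at a two-sided 5% level, cultures per group will be roughly 16 × (SD/difference)². Here SD is the standard deviation of ΔCt among independent cultures, and the difference is drug minus DMSO. Halving the difference quadruples the requirement. Since our question concerns this compound, we will keep it and budget for its own effect, however modest.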